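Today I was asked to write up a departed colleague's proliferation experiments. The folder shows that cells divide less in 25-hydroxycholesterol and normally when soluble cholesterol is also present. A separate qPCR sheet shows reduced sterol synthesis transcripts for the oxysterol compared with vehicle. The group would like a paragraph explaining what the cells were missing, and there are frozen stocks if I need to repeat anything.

My first impulse is to write "cholesterol", but the qPCR sheet has no rescue sample. I would be carrying the repression over from one condition to another. That is unsafe, because adding cholesterol can revive SREBP-2 target expression even with the oxysterol present. How widely this happens is unclear, so I'll thaw some cells.

Each replicate needs vehicle, oxysterol, cholesterol and the mixture, with proliferation and RNA measured side by side. My targets are LDLR, HMGCS1, FDFT1 and DHCR7. I'll compute 2^(−ΔCt), using target minus reference Ct, and express it relative to the replicate's own vehicle.

Suppose the mixture gives dividing cells with genes still suppressed. Then I can write that cholesterol probably got around the block.

Suppose instead that the genes recover. Then I won't know what was missing, since I could have fed the cells, restarted their synthesis or neutralised the inhibitor. I'd describe proliferation as tracking pathway expression, keep intermediates under consideration, and ask for a statin experiment with mevalonate rescue and a direct cholesterol assay.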